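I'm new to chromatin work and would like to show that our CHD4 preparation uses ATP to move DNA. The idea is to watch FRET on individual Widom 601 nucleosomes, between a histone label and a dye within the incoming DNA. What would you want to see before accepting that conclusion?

Run enzyme-only and enzyme-plus-AMP-PNP controls alongside ATP, and compare sliding of dyed and undyed nucleosomes on a uniformly stained native gel. On Widom 601 nucleosomes, CHD4 binding supplies around half the FRET increase, and abrupt returns are similarly frequent without ATP, so neither proves your claim. Internal AF555, 9 bp outside the entry edge, also lessens sliding. Reports from different labs vary, so let the gel tell you whether your label interferes. Because AMP-PNP isn't hydrolysed, rest your conclusion on the increase that ATP produces over both controls.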